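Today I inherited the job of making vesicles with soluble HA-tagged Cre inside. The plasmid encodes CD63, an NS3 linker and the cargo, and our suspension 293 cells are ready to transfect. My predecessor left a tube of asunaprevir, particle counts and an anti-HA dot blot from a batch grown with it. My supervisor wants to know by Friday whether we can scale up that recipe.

A quick yes based on the dot blot would mistake anchored Cre for soluble Cre. Both carry HA, and vesicles made under asunaprevir contain almost only the anchored form. I cannot rescue them by washing and warming, because up to three days of incubation frees essentially nothing more.

I will scale a drug-free culture instead. The protease seems slow enough on its own to let some fusion load before cutting. Two small flasks will serve as controls, one with 3 µM asunaprevir and one with unanchored Cre.

At 48 hours I will spin, float on iodixanol and wash in PBS, all at 4°C, then run a western on cells and fresh vesicles. The fusion should sit about 60 kDa above free Cre. I will record free signal over the sum of both bands, along with free signal per particle, and check that proteinase K removes free Cre only after detergent treatment.

Existing support is just representative blots, so I will promise no particular yield until I have measured ours.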